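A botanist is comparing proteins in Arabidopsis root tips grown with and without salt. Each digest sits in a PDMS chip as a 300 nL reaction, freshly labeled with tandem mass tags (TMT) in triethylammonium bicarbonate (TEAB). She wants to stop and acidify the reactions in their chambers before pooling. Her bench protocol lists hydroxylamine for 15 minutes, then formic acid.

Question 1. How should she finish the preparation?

She should quench with Tris in place of hydroxylamine. Adding 100 nL of 200 mM Tris at pH 8 gives 50 mM. After an hour of shaking, she should add 400 nL of 10% formic acid to reach 5%, let it mix, pool, and desalt on C18. The hour matters because mixing alone can take 20 minutes.

Question 2. Why does her bench protocol transfer poorly?

Inside PDMS, hydroxylamine followed by formic acid can darken channels and produce bubbles that displace sample and block flow. Carbon dioxide from TEAB is a tempting explanation, but Tris avoids the trouble with TEAB still present. Its primary amine consumes the leftover TMT.

Question 3. How can she confirm that the change works?

The evidence is qualitative and comes from one platform, so she should photograph a blank chip at each step. Acidified chambers should look as clear as they did after labeling. She can also add unlabeled test peptide after the quench, and increase the time or Tris concentration if it gains tags.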